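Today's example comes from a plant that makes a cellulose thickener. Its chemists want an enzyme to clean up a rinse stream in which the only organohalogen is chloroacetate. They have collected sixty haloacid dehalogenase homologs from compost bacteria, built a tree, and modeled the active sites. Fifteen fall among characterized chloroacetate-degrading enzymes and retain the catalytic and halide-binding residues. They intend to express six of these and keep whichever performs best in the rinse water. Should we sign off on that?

We should, and the reason lies in the substrate.

Recall when this kind of selection lets you down. If you need to break a carbon–fluorine bond, neither a place on the tree nor a familiar active site tells you which family members can do it. A compact pocket in simulation does not tell you either. That specificity depends in part on more distant residues, including the C-terminal tail. You would then train a classifier on the whole sequences of assayed defluorinators and nondefluorinators, and treat even its ranking as provisional.

But this stream contains chloroacetate. Removing its chlorine is the ordinary activity of the group these candidates belong to, and an enzyme that leaves fluoroacetate untouched can serve perfectly well. Ranking by predicted defluorination could push useful enzymes off the list. So we follow the conventional route.

First, check that the fifteen genes are complete, and choose six spread across the group, so that you sample some variety in stability and expression.

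Second, express them alongside a known chloroacetate dehalogenase, and purify those that are soluble.

Third, incubate equal amounts of each protein with chloroacetate in a low-chloride buffer. Include a blank without enzyme to account for spontaneous hydrolysis.

Fourth, take several early samples and measure chloride by ion chromatography. Subtract the blank's rate and divide by the mass of enzyme to obtain specific activity. You should see one chloride released for each chloroacetate consumed.

Fifth, repeat the test in real rinse water at the intended treatment temperature and pH. Follow chloroacetate loss this time, because background salt may swamp the released chloride.

Finally, keep the enzyme that reaches the required residual concentration and stays active long enough to be economical. Homology provides a sound shortlist here, and these measurements decide the winner.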